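When you measure stimulus-induced ubiquitylation, pretreating cells with a p97/VCP or proteasome inhibitor to trap conjugates can suppress the signal you want. In cultured human cells, one hour of pretreatment with 10 µM NMS-873 (p97) or 50 µM MG132 (proteasome) strongly suppresses UV-induced DDB2 ubiquitylation. NMS-873 also impairs UV-induced XPC ubiquitylation. You could therefore miss a real modification, or blame protein trapping for defects caused by lost ubiquitylation.

A likely explanation is that the drugs deplete free ubiquitin before the stimulus arrives. Alternatively, they could impair CRL4-DDB2, the ligase for both proteins. To tell these apart, measure free ubiquitin and examine a substrate of a different ligase.

NMS-873 increases DDB2 accumulation at lesions even as overall DDB2 ubiquitylation falls, so retention on chromatin is no measure of ubiquitylation. One way to examine retention without drugs is to express a ubiquitylation-deficient mutant in knockout cells, alongside wild-type rescue. Deleting DDB2's first 40 residues lengthens its residence at damage by about a third while preserving ligase assembly and XPC ubiquitylation. In cells expressing DDB2 with this deletion plus five lysine-to-arginine substitutions, NMS-873 causes no extra DDB2 accumulation but still reduces XPC and XPB recruitment.

Pretreatment is still appropriate when you only want to prevent degradation with MG132, or to ask whether NMS-873 delays a protein's clearance from damage.

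To detect UV-induced DDB2 ubiquitylation, start without either inhibitor, which avoids the suppression. One workable method is denaturing lysis in 1% SDS 15 minutes after 30 J/m² UV-C, with 0.25 U/µL Benzonase digestion before immunoprecipitation.

Results with these inhibitors differ between labs, and suppression isn't established for other stimuli, ligases or dosing schedules, so check your own system before relying on pretreatment. Compare vehicle and inhibitor, each with and without the stimulus. Divide the ubiquitin signal by the recovered target signal, then normalize to unstimulated vehicle. If the induced signal holds or rises, you can keep the inhibitor under those conditions. If it falls, don't attribute the drug's downstream effects to retention alone, and leave out the pretreatment when you measure ubiquitylation.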